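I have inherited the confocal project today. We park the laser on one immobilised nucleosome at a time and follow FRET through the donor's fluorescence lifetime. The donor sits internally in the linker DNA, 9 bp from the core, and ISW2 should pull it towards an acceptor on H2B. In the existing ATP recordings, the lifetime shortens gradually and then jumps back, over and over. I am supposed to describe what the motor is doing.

A shorter lifetime means higher FRET, so these are rises followed by resets. I could call them forward and backward strokes, but lifetime detection does nothing about the fact that a dye must enter the wrapped core. If it catches there and the DNA slips, I would be describing our label's effect on the motor.

My first job is therefore at the bench. I will slide this very construct, an unlabelled copy and an exit-labelled copy under the same conditions, with matching linkers, and separate them on a native gel. Using a stain that shows all three, I will compare product positions and the ratio of product to total nucleosome intensity.

My other big worry is binding, which can supply something like half the FRET rise and reset just as readily. I need four sets of recordings: no enzyme, enzyme alone, enzyme with non-hydrolysable analogue, and enzyme with ATP. I will convert lifetimes using E = 1 − (lifetime with acceptor / donor-only lifetime), select one octamer labelling class, and cut out blinks and bleaching. Only peak heights and reset frequencies beyond the controls count towards hydrolysis.

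I will examine the jumps too. Repeatedly landing on the initial lifetime would fit slippage better than passing the acceptor.

Should the gel show impairment, I will write that DNA moves inward and the resets may be attempts aborted by the dye, without claiming bidirectionality or processivity. Any interim report gets both caveats. For real steps, I will use an exit-side dye and leave the entry linker long enough to support sliding.

Changing the attachment would show whether gel behaviour and resets track each other. Shifting the donor outward would merely postpone the peak under either explanation.

I should not presume obstruction, since support is thin, results vary among groups, and the mechanism is unproven. If my gel looks normal and resets need ATP, reversal and onward passage stay on the table.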